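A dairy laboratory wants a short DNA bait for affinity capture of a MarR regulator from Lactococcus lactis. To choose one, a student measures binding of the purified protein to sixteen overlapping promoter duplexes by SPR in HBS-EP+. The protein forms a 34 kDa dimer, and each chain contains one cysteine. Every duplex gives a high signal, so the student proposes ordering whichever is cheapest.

An SPR response measures mass at the surface, so a high signal can reflect heavier protein complexes as well as more occupied sites.

**1. Why might these signals be a poor guide to the bait?**

HBS-EP+ lacks a reducing agent. With a cysteine on each chain, dimers can become disulfide-linked to one another. Oxidized protein may then respond on every duplex, obscuring the one that carries its recognition site. This mechanism is inferred from little evidence and needs checking for each protein.

**2. What should the student do first?**

The student should pre-reduce the protein and repeat the measurements with fresh 1 mM DTT, holding all else constant. This comes before dilution, added salt or competitor, none of which reverses oxidation. If only a few duplexes remain positive, oxidation probably masked specificity. Nonreducing SDS-PAGE of reduced, untreated and peroxide-treated samples can reveal linked species that reductant removes. If reduction has no effect, the next suspects are electrostatic attraction, aggregates and binding to the chip.

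**3. How should the full selection be run?**

After confirming the cysteine in the sequence, purify the regulator with 1 mM TCEP. Carryover is unreliable, so both dilute and run it in 10 mM HEPES at pH 7.4 containing 150 mM NaCl, 3 mM EDTA, 0.05% Tween 20 and fresh 1 mM DTT. Include an unrelated duplex, and use 10, 100 and 1,000 nM protein to catch weak sites.

Calculate Rmax = captured DNA response × (34 kDa/probe mass in kDa) × 0.78. Take the reference-subtracted response near the end of each injection and calculate %Rmax = 100 × response/Rmax. Results well over 100% suggest multimers or more than one site. Compare with oxidized protein too, since oxidation makes some MarR regulators release DNA. Finally, truncate and align the specific duplexes to identify the site that the bait must contain.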